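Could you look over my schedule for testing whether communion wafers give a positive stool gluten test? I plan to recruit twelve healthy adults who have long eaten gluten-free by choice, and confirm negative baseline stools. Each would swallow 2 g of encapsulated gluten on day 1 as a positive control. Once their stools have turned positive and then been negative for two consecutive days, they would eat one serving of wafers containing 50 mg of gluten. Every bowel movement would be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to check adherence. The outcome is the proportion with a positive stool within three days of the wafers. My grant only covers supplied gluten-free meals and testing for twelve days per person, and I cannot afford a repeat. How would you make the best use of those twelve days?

Your positive control is forty times the wafer dose, and you have put it where its clearance decides whether the real experiment happens. Stool testing is good at catching dietary lapses partly because the peptides keep appearing for days. After 2 g, I would expect a day or two before the first positive and several more before the last, sometimes a week or longer. Add two negative days, the ELISA turnaround and three days of wafer follow-up, and some volunteers could easily run past day twelve. You would tend to lose those with slow bowels, leaving a smaller and biased group.

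Even the finishers could be hard to interpret. Fifty milligrams may give a signal close to the detection limit, where the tail of the large dose could dip below the cutoff and reappear. Two negative days reduce that risk, but might represent only one or two stools. You could then credit the wafers with gluten from the capsule.

I am much less worried about patchy distribution or missing a brief peak, because you are homogenising every bowel movement. Supplied meals, diaries and urine tests also cover stray gluten about as well as you can. However, people who avoid gluten by choice may be relaxed about traces, so their baseline should be taken while they eat your food.

Nothing requires the control to come first. Its job is to show that each person excretes detectable peptides, and it can do that at the end, when you need not wait for clearance. Any leftover wafer signal should be small beside it, and someone who was positive after the wafers has already shown that detection works.

I am confident you should reverse the order. Use days one to three for supplied meals and baseline stools, and give the wafers on the morning of day four, once the baseline is negative. Close the primary window 72 hours later, keep collecting through day seven for late positives, then give the capsule on day eight and follow it through day twelve.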